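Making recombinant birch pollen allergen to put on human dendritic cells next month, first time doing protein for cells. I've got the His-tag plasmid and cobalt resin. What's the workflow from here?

Plan the whole prep around keeping bacterial contaminants out, because dendritic cells respond to traces of LPS. Assuming this is Bet v 1 in a T7 vector, I'd express it in ClearColi BL21(DE3), whose modified LPS doesn't activate human TLR4. Ordinary BL21(DE3) grows about twice as fast and is fine if you allow for more cleanup.

Sequence the plasmid and check solubility in a small culture. Then grow a litre in LB Miller with antibiotic to an OD600 of 0.6 to 0.8, and induce with 0.2 to 0.5 mM IPTG overnight at 18 to 20°C. Sonicate in 50 mM phosphate, 300 mM NaCl and 5 mM imidazole, pH 7.5, avoiding EDTA and DTT, which damage cobalt resin. Clarify, bind to 2 to 3 ml of fresh resin, wash with 10 mM imidazole and elute with 150 mM. If it's insoluble, purify in urea and refold by stepwise dialysis.

Before eluting, include 50 column volumes of cold wash containing 0.1% Triton X-114, then at least 20 without detergent. This reduces LPS and lipoproteins, which ClearColi still makes. Use endotoxin-free water and disposable plastic, since autoclaving doesn't reliably destroy LPS. Dialyse into PBS, then treat with polymyxin B resin, which can reduce stimulatory contaminants even in ClearColi preps. Mix 200 µl of washed resin per mg of protein for 8 hours at room temperature, checking stability and recovery on a small portion first. Remove the beads, sterile filter and freeze single-use aliquots at around 1 mg/ml at -80°C.

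Check purity by SDS-PAGE, concentration by BCA, and ideally folding by circular dichroism. Measure endotoxin with a spike recovery control, aiming below 0.1 EU/ml in the culture, or 10 EU/mg at a 10 µg/ml dose. ClearColi material still registers in LAL, so assess it with human reporters sensing both TLR4 and TLR2, ideally THP-1 NF-κB cells with added TLR4, MD2 and CD14, since those low in CD14 may respond only weakly to the contaminants. Aim for a signal matching buffer at your working dose.

Pilot 1, 10 and 30 µg/ml for 24 hours alongside buffer, an empty-vector mock prep and 100 ng/ml LPS, reading viability, CD83 and CD86. Clean Bet v 1 should cause little maturation. Start now to leave time for a second prep, or buy low-endotoxin allergen if you only need a milligram.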